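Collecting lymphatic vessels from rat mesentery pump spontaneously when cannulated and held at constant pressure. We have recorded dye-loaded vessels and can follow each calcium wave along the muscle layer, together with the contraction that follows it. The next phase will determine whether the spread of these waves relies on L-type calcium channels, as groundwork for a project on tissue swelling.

The primary analysis will compare blockers across concentrations, because a single dihydropyridine could mislead in either direction. Surviving waves might use the less sensitive Cav1.3 channel, while lost waves might reflect additional T-type inhibition. This concern rests on limited evidence from mouse renal pelvis, and the comparison will show whether the drugs also disagree in lymphatics.

1. Vessels will be allocated to nicardipine, isradipine, the selective T-type antagonist TTA-A2, or vehicle on the same schedule. Three rats per arm will form a pilot whose variance sets the final sample size.
2. After baseline, concentrations will increase tenfold at a time between 1 nM and 10 µM. Each level will have a ten-minute wait and a five-minute acquisition. Any single-dose sessions will comprise ten baseline minutes and twenty minutes at 1 µM.
3. Frequency and amplitude will be measured separately at the upstream and downstream ends, since waves may fail partway.
4. A line along the vessel will generate a space-time map. Propagation will equal 100 × each wave's distance / the longest distance in that recording. Incomplete waves will be included, and arms will be compared using rat means.
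5. Diameter will be tracked throughout, so that loss of fluorescence is not mistaken for arrest.
6. A final 60 mM KCl challenge will check dihydropyridine activity. It cannot verify block during spontaneous pumping, because depolarisation enhances that block.

We will infer support for L-type dependence when nicardipine and isradipine both inhibit at submicromolar levels. If nicardipine fails and isradipine succeeds, we will report "isradipine-sensitive waves" and list action on Cav1.3, T-type channels, or both as possibilities. Inhibition by TTA-A2 will indicate a T-type role while leaving isradipine's target unresolved. Continuing waves will not be labelled L-type independent. Identifying the subtype or responsible cell would require tools such as cell-specific deletion or drug-insensitive channel mutants.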